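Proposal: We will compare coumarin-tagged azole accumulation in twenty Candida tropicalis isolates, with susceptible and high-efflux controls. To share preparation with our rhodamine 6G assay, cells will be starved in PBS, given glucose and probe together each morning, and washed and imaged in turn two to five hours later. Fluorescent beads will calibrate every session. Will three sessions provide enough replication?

Review: The beads deal with the obvious concern, which is lamp drift between days. However, two different probes are sharing one preparation, and repetition cannot recover a signal that the preparation prevents. A probe with biological activity may also change the cells while they queue.

In C. albicans, this azole fails under rhodamine conditions, glucose or no glucose, and works in rich medium, probably because it needs growth. I suspect your three sessions could all yield dark cells, falsely suggesting widespread efflux, though this species needs its own check.

Before fixing the replication, test both controls with 1 µM probe for two hours in PBS, PBS with 2% glucose, and growing YPAD cultures. Choose a medium that gives a bright susceptible control and a dim high-efflux one. Next, run a time course, ideally beside a less potent enantiomer, because prolonged exposure can increase the drug's own uptake, probably by injuring membranes. Stagger probe additions so that every isolate gets the same exposure, ending before those curves diverge.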